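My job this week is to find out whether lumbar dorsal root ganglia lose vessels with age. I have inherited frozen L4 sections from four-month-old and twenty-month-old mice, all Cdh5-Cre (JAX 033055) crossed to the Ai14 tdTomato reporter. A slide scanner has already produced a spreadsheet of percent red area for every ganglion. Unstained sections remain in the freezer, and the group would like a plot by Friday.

Constitutive Cdh5-Cre from this stock recombines nearly all lumbar sensory ganglion neurons as well as endothelium. Nodose neurons are included too, while sympathetic stellate neurons escape. A short embryonic burst of promoter activity is the likely reason, so finding no Cdh5 in adult neurons would not reassure me.

My spreadsheet could therefore mostly describe neuronal area, and shrinking neurons would look like vessel loss. The pattern rests on a single Rosa26 allele, but I will assume it holds for Ai14 until I have looked.

I will stain spare sections from several untreated mice at each age for NeuN and CD31, look for large, round, red cell bodies, and calculate the fraction of neurons that are red. Vessels should glow in the same sections. I also need reporter-negative littermates, especially old ones, because lipofuscin fluoresces.

Friday's plot will show the area of CD31-positive tubular profiles divided by ganglion area, with one point per mouse. If we later need a driver that spares these neurons, I will propose Tie2-Cre, allowing for its blood cell labeling.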